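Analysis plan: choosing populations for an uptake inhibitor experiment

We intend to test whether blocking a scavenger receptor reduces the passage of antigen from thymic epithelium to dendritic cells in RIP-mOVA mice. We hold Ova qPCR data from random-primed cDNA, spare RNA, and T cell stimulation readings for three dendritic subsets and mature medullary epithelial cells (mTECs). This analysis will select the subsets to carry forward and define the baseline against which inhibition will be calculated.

Eligibility will depend first on whether a subset can make its own antigen, since endogenous production could make an effective inhibitor appear useless. The existing qPCR cannot decide this. RIP-mOVA gives signal in multiple antigen-presenting subsets, possibly from antisense RNA, so excluding every positive subset could discard true recipients.

1. We will reverse-transcribe spare RNA separately with the reverse primer for sense, the forward primer for antisense, and no primer for background. Substantial self-priming will prompt a repeat with tagged primers.
2. Standard curves will give background-corrected sense (S) and antisense (A) copies. We will tabulate S and S/(S+A) beside nontransgenic controls.
3. Because the antisense explanation is unproven, we will check each assignment by in situ hybridization for sense Ova with lineage markers.
4. Subsets will qualify only if they lack sense transcript and stimulate T cells without added peptide. Their untreated response above the nontransgenic response will be the baseline.

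If none qualifies, we will consider RIP-OVAhi, whose signal is confined to mature mTECs. We would verify that restriction ourselves and allow for its secreted antigen using different uptake routes.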